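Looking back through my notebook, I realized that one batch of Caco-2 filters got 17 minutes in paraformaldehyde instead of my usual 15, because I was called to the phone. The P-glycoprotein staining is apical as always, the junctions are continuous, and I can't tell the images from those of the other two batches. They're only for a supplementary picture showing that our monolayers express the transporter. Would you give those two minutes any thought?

No. Seventeen minutes is well within the usual 10 to 20 minute range for fixing Caco-2 monolayers in paraformaldehyde, and your apical P-glycoprotein and continuous junctions show that it worked. Leave the actual time in your notebook and use whichever batch gives the most representative picture.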